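Seeing mostly normal sperm precursors a week after inducing a gene deletion, a hasty reader would say that the deletion failed. If the cells need that gene, however, it may have worked well. The affected cells have died, leaving the escapers to be counted.

Fish-tank water invites a similar mistake. Its bacteria can change during antibiotic dosing and resemble controls a week afterwards, possibly because water exchange carries off drugs and microbes. In each case, the evidence of a response is gone by collection day.

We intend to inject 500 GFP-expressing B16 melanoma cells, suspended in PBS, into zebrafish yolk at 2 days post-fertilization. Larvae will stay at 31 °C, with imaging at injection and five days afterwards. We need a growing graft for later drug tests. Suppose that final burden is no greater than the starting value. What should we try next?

That last image, like the late testis or water sample, would record only what remained. B16 grafts can gain about 70% in three days and then shrink abruptly at 5 to 6 days post-fertilization. Dexamethasone prevents the shrinkage, so host immunity may be responsible. Abandoning the cells could waste a usable growth phase.

Earlier sampling may not be enough, because the site also matters. Experience differs among labs, and some grafts stay level or fade in yolk while growing elsewhere. Distinguish these possibilities as follows.

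1. Repeat with yolk and perivitelline groups, keeping cells and temperature the same.
2. Image every day, totalling area times mean intensity across all tumor sites.
3. If burden drops, test a tolerated dose of dexamethasone against vehicle. If it still drops, check drug activity, larval health and reporter loss.
4. If burden peaks, read the drug tests on that day and report persistence separately. If only the perivitelline grafts grow, move to that site.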